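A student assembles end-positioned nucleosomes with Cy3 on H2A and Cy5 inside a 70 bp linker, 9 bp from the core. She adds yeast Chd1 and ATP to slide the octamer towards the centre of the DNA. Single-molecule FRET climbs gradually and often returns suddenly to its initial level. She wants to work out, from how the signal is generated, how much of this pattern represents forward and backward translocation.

Cy5 lies only 9 bp out, so further sliding forces it into the tight wrap. Since FRET reports only separation, three processes could generate her pattern.

1. Productive sliding followed by reversal or onward passage requires hydrolysis and predicts normal gel products.
2. Obstruction followed by slippage predicts less product specifically with the entry label.
3. Binding and relaxation require no ATP, yet can yield about half the rise and as many resets.

Trace shape alone cannot separate all three, but these predictions supply the tests.

To detect obstruction, she measures F = product intensity / total nucleosome intensity on native gels for matched entry-labelled, exit-labelled and unlabelled substrates, also comparing band positions. A lower F with the entry label means resets may be abortive and cannot establish backward translocation. She should then follow an exit dye, retaining the long linker.

To isolate hydrolysis, she counts only peak heights and reset frequencies exceeding nucleosome-only, enzyme-only and non-hydrolysable-analogue controls.

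The steric explanation is unproven and experience varies among labs, so her own measurements must decide.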